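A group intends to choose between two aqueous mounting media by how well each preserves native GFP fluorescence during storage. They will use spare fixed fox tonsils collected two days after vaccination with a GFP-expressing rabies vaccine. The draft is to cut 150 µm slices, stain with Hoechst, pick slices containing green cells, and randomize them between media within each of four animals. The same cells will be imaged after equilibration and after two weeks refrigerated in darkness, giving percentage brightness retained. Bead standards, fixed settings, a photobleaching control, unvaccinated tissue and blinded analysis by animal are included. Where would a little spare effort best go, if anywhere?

Following the same cells over time is a method most at home in thin, clean samples, where green means GFP and the optical path stays constant. A 150 µm slice of fixed tonsil strains both assumptions, so those are the places to look for trouble.

Tonsil has autofluorescent cells, and fixation adds background. If the group mistook those for infected cells, they would be measuring the stability of the wrong fluorophore. The unvaccinated tissue addresses this by showing what green signal looks like without GFP and how it behaves in storage. Infection two days after vaccination is likely to be patchy, but they select positive slices before randomizing, so patchiness should not favour either medium. Each cell also supplies its own baseline, which takes care of differing expression levels.

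Thickness matters because media with different refractive indices can make the same buried cell look brighter or dimmer. That would undermine a comparison of raw intensities, or a baseline taken while medium was still soaking in. Here the first image follows equilibration, so a steady optical difference largely cancels in the percentage. Some slow clearing remains possible, but aqueous media should penetrate a slice this thin quickly compared with two weeks. Immediate quenching would also drop out of the percentage, though the question concerns storage, and a severe loss would be apparent in the baseline images.

Could the signal change for other reasons? Fixation has stopped viral replication and GFP production, and the protein is retained in the cells they have selected. Beads and fixed settings cover instrument drift, while the photobleaching control separates the cost of imaging from that of storage. Hoechst can acquire green emission under strong ultraviolet exposure, but that would appear in the nuclei of the unvaccinated tissue too.

Four animals will not resolve a tiny difference, but both media are compared within each, with blinded analysis at the right level, and a tiny difference would hardly matter when choosing a mountant. I see nothing that would repay the extra effort, and they should proceed with the draft.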